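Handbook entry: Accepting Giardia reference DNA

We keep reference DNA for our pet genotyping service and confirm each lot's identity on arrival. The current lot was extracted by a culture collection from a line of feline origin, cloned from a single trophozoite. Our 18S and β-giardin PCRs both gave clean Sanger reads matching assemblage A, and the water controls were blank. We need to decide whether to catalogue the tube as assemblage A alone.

The usual approach is to accept two matching loci, and its flaw is that both assays can overlook the same member of a mixture. In faecal DNA, 18S and β-giardin often miss B alongside another assemblage, so B remains an open question until an assay able to reveal it has worked. This lot, however, descends from one cell. There is no co-infecting population for the primers to pass over, and the usual approach is right.

1. Confirm that the blanks belong to the same run, because stray template could give a convincing but false identity.
2. Inspect both reads and trim poor ends, because base-calling errors can resemble real differences.
3. Check the diagnostic positions against reference sequences, because conserved stretches cannot separate assemblages.
4. Catalogue the lot as assemblage A, because two concordant loci are sufficient to identify a clone. No further PCR is needed to look for B.
5. Record the clonal origin and file the traces, so that later users can see why two loci were enough.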